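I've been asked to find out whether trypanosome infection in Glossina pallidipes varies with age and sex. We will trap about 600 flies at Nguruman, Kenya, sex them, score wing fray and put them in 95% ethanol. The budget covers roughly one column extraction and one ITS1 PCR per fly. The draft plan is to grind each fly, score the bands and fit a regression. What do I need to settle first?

The tissue matters most. PCR detects swallowed parasites too, so grinding whole flies could inflate apparent infection. If feeding differs by sex or age, that could leak into my comparison.

Bench experience puts the ITS1 signal at up to eight days in abdomens after an infected meal, but only about one in heads. With meals three or more days apart, heads should give fewer meal-derived positives, although they would miss immature midgut infections.

So I'll record visible blood meals, remove each head with its proboscis, and store the abdomen. Each fly gets a new blade and dish, and forceps get over three minutes in 10% bleach and a rinse. I'll freeze the heads in liquid nitrogen, crush them, purify on columns and elute in 60 µL. ITS1 will run for 35 cycles, annealing at 58 °C, and negative extracts must amplify with tsetse primers.

Then I'll fit a logistic regression on age, sex and their interaction for each trypanosome species, calling the outcome "parasite DNA detected in head and proboscis".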